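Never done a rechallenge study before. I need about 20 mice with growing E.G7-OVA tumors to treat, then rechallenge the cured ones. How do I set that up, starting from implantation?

I'd implant about 30 female C57BL/6 mice, 6 to 10 weeks old, to enroll 20, because some E.G7-OVA tumors fail or regress on their own. Grow the cells in complete RPMI with 50 µM 2-mercaptoethanol and 0.4 mg/mL G418 to maintain OVA, and freeze plenty of matched vials for rechallenge. Inject 1 million washed, log-phase cells subcutaneously in 100 µL PBS into one flank.

Measure three times weekly from day 5. Randomize at 50 to 100 mm³ (length × width²/2), usually around days 7 to 10, taking only tumors that have grown on consecutive measurements. Include a vehicle group to reveal spontaneous regression. If all 20 need treatment, implant about 40. Work backward from your cure rate too, since you'll want 8 to 10 cured mice.

Once mice have been tumor-free for at least 30 days, typically around days 60 to 90, inject the same dose into the opposite flank. Challenge five to eight naive mice from the same cell preparation, ordering them with the original cohort so their ages match. Follow everyone for 60 days or to your approved humane endpoints. Protection in cured mice alongside growth in controls supports immune memory.

To test whether memory extends beyond OVA, challenge a separate subset or the survivors with about 200,000 parental EL4 cells, again with naive controls.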